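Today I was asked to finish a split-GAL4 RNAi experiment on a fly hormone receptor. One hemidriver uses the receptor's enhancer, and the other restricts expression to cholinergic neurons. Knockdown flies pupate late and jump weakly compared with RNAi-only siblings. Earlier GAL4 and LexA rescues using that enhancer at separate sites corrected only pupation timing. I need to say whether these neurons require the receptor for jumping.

A quick yes could credit RNAi with damage done by the hemidriver. The receptor's enhancer fragment might impair jumping by itself, which would also explain why both rescues fixed only timing. Splitting GAL4 keeps that fragment present. I'll test every construct carrying it without effectors, in normal flies at matching copy number, against driver-free siblings. If jumping suffers, I'll redo knockdown and rescue without the fragment, using unrelated enhancers verified to cover these neurons and be harmless alone. The precedent is only one fragment, so I need those controls before concluding anything.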